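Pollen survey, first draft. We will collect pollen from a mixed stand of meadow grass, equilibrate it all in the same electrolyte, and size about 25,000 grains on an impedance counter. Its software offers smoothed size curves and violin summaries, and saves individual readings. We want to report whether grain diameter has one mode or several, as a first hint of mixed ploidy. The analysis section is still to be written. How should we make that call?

Comments. Uneven hydration is the familiar problem in sizing pollen, but the common equilibration covers it. The open question is how a list of numbers becomes a count of peaks. The convenient displays all pool neighbouring values, and pooling over too wide a window closes the gap between adjacent groups.

Grains from plants of different ploidy may overlap in size. A ready-made curve could unite them, and you would abandon a lead worth following.

In R, default `vioplot` can show one bulge for two equal groups about 2.5 within-group standard deviations (SD) apart, despite tens of thousands of observations, probably owing to oversmoothing. Your counter's software may or may not behave likewise, so a lone bulge from it should not be reported as "unimodal". Write the section as follows.

1. Export individual diameters at full precision, since heavy rounding can distort the test.
2. Run `diptest::dip.test(x)`. A small p-value argues against a single mode.
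3. Compare the counter's curve with `DataVisualizations::MDplot` and a finely binned histogram.
4. Simulate 25,000 values from one group, and from two groups 2 to 3 SD apart, including unequal shares. Test about 100 times per setting.
5. If nothing emerges, report "no evidence of multimodality", with the methods and the smallest separation you could reliably detect.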